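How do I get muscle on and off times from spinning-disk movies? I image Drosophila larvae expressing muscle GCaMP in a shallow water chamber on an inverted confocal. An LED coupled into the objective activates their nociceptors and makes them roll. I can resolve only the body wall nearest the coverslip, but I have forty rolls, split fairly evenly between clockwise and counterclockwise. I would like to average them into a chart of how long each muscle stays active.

Your LED reaches the larva from the same side that you image. Larvae roll toward the side receiving nociceptive input, so your movies probably show mostly muscles shortening into the C-bend, while relaxation happens out of view. Expect something like 80% contracting views, even with balanced directions. Averaging them will not supply the missing off times.

1. Choose a trigger for each measurement. Keep the present one for on times. For relaxation, collect about six rolls per movie you need, or drive the Goro command neurons downstream. Goro activation can show either phase, possibly because it bypasses information about stimulus location.
2. Acquire at about 60 frames per second, as one turn lasts roughly 1.6 seconds.
3. Give every roll two labels, one for direction and one for contracting or relaxing. Report the counts before discarding anything, and analyze the two views separately.
4. Count a muscle as active only if it brightens and shortens. Track ΔF/F in a few recognizable muscles to confirm that it climbs toward the bend.
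5. Align movies with phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it is centered again.
6. Take on times only from contracting views. Muscles blur together in the bend, so never use disappearance as an off time. List dark muscles as undetected in the visible phase.

Homologous muscles should come on almost together across segments, progressing from ventral to dorsal on one side and from dorsal to ventral on the other. The two roll directions should be mirror images.

The 80% is a rough guide from limited work on second instars, so check it against your forty movies. The presumed cause, stronger excitation of the nearer nociceptors, remains unproven.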